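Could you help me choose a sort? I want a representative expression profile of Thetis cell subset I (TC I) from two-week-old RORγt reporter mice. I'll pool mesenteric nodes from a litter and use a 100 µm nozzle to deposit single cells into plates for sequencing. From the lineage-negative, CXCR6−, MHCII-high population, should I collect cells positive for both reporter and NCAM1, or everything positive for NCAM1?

Most people would fret about getting enough material, but plate-based sequencing is well suited to scarce cells. I'd look instead at whether you are making cells reach a certain signal strength to qualify as real.

When a bar is set by strong examples, weak ones get recorded as absent, and whatever remains looks more uniform than it is. HIV researchers meet this when they require 50% inhibition to call an antibody active. One that levels off at 35% against many strains has real activity, yet those strains are all scored as resistant.

Your bar would be reporter brightness, and TC I make less RORγt than the other Thetis subsets. You would profile only the brighter part of the population and overstate how consistently it expresses RORγt. Deeper sequencing couldn't restore cells that went into the waste.

So take your second option. At this age and site, requiring the reporter discards 40–50% of TC I. Changing to RORγt-Cre fate mapping won't help much, because most of those cells stay unlabelled. Sort live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, placing the NCAM1 boundary with a fluorescence-minus-one control, since that marker separates them from conventional dendritic cells. Record each cell's reporter intensity by index sorting, expect roughly 50–60% to be positive, and sequence positives and negatives alike.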